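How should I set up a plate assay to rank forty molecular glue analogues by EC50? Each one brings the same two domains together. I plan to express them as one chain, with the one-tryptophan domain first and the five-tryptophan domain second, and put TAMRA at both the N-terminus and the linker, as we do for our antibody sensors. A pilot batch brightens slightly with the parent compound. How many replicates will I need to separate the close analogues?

Best answer: Revisit the construct before choosing replicates, because your EC50 precision depends on its response. Keep only the N-terminal dye and put the five-tryptophan domain directly after it. Tryptophan quenches on contact, and binding relieves some of that quenching. A linker dye can shrink the response, possibly because the two dyes quench each other whether or not glue is bound. Extra quenching helps only if binding releases it. This guidance rests on one domain pair, so compare both constructs with your parent compound, then set replicates from the better one's response and scatter.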